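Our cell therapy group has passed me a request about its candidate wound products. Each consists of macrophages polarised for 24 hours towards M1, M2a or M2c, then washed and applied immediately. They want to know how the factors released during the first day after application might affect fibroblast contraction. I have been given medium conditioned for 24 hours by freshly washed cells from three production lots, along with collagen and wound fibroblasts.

I will put the supplied media straight onto polymerised fibroblast gels, with a plain medium control and identical serum levels. Collecting after a wash misleads when the question includes cytokines released during polarisation, because the early M1 output gets poured away. These products are washed before application, however, so the wound never receives that output either. My samples cover exactly the period requested, and nothing needs reconstructing.

I will measure percentage loss of starting area after one, two and three days, then compare the products across the three lots.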